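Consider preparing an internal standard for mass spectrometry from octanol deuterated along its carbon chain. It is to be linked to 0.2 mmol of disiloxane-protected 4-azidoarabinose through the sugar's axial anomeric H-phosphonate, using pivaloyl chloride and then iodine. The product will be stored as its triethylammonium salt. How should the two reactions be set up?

Loss of label during aqueous workup is no threat, because deuterium on an alkyl chain does not exchange under these conditions.

Both reactions still need a medium, which will be far more concentrated than either partner. A poor competitor can win when it is numerous enough. The acetate in vesicle-budding buffers, for example, binds a protein pocket that recognises cargo, and possibly crowds out the very molecules being studied.

The conventional medium here, pyridine, competes for the activated sugar. While octanol attacks phosphorus, pyridine can attack the anomeric carbon and eject the whole phosphorus group. The resulting N-glycosyl pyridinium salt can be a major by-product, leaving less standard for the costly alcohol spent.

Run both stages in 2,6-lutidine, whose bulk discourages this attack. Combine the thoroughly dried sugar with 0.8–1.0 mmol of labelled octanol in 2–4.8 mL of dry lutidine, and add 0.9 mmol of pivaloyl chloride. Coupling needs about a day, so track it by ³¹P NMR. When it is finished, add 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water at 0 °C and stir for an hour. Expect about 0.08 mmol of purified diester, a 40% yield.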